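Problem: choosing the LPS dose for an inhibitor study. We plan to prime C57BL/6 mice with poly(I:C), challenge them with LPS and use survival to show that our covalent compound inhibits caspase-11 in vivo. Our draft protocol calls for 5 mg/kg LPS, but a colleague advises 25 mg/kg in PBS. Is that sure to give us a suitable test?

Below about 25 mg/kg, primed mice still need TLR4 to die, so your draft could let a TLR4 blocker pass as a caspase-11 inhibitor. Yes, the advised dose removes that requirement in the C57BL/6 colony and priming schedule where it was established, although your threshold could differ.

Solution: Inject 10 mg/kg low-molecular-weight poly(I:C), then 25 mg/kg LPS in PBS seven hours later, both intraperitoneally. Confirm that your primed *Tlr4*−/− mice reach humane endpoints, raising the dose if they recover. Only about a quarter of *Casp11*−/− mice survive, so size groups for partial rescue.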